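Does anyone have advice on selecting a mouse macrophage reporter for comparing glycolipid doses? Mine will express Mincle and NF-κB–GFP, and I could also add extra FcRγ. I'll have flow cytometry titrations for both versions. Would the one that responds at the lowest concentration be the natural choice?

Compare both versions by channel capacity, the information GFP can carry about dose. Sensitivity can mislead: in human U937 dectin-2 reporters, extra FcRγ boosts sensitivity and brightness but raises baseline and nearly halves capacity. Your pairing needs its own measurement.

Collect approximately 100,000 cells per version across ten doses, zero included. Bin GFP, then maximize H(dose) + H(GFP) − H(dose, GFP) over dose probabilities, taking H = −Σp log₂p. Resample at several sizes N and regress capacity on 1/N to remove bias. Use the version with the larger intercept.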